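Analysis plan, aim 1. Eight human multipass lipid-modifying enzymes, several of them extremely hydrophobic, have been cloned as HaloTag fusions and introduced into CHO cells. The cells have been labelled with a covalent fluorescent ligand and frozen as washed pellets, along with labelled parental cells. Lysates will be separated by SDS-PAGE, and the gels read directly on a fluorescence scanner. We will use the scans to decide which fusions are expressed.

The customary preparation, 37°C in Laemmli buffer, can leave a very hydrophobic protein undetectable, probably through aggregation, even while other multipass proteins run normally. Direct scanning cannot recover protein that never enters the gel. For the first run, we will therefore divide each DNase-treated lysate before warming, hold the halves at room temperature and 37°C for 45 minutes, and load equal amounts beside matching parental controls. A specific band in either half will count as expression. Any fusion tested only after warming remains unconfirmed until a fresh pellet is tried at room temperature.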